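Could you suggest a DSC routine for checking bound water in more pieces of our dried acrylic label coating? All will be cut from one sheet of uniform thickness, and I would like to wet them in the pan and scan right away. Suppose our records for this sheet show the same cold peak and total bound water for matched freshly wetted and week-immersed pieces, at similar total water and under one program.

Go ahead as you propose. Prompt scans mislead when a dried film needs days to absorb water. Surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C, for example, lack their −45 °C peak and bind less water when freshly wetted. Your matched pieces agree, so soaking makes no measurable difference at this formulation and thickness.

Weigh each piece, add weighed water, and scan between −60 and 60 °C at 5 °C/min. Read the cooling peaks, subtract free water from total water, and report the values as measured on freshly wetted film.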